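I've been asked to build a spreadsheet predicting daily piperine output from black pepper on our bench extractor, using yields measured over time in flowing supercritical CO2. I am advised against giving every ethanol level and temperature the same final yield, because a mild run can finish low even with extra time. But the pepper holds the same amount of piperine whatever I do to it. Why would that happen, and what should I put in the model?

What the plant contains and what a practical run recovers are different quantities. Marigold faradiol esters level off lower with less ethanol or less heat. The cause is unsettled: the matrix may release only a certain share under each condition, or the remainder may diffuse out so slowly that the curves would meet after many hours. Either way, forcing a shared final yield could make my spreadsheet promise output that a longer shift won't deliver.

Labs' results also differ, and some mild extractions almost catch up, so I need to check pepper directly. I'll assay timed fractions with calibrated HPLC, taking the mild settings to twice our normal duration.

The first model to try is Y(t) = A × (1 − exp(−kt)), where Y is cumulative yield per gram and each condition has its own plateau A and rate constant k. Re-extracting the residue under stronger conditions will test any low plateau.

I'll replace settings that flatten low with stronger ones, and credit rising curves only with their measured late yield. Then I'll multiply yield by load and runs per day, and recommend the highest output within our solvent budget.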